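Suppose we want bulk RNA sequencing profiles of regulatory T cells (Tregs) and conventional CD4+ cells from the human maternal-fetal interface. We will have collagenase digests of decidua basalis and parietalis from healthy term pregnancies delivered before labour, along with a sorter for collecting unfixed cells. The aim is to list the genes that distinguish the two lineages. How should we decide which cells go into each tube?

A bulk profile pools RNA from everything collected, so it depends both on which cells get in and on which are left out. FOXP3 and Helios identify Tregs, but staining them requires fixation, so a live sort needs surface substitutes.

Let T be the number of FOXP3/Helios double-positive CD4+ cells in a sample. A surface gate collects G cells, of which D are double-positive. Then:

Purity = D/G

Recovery = D/T

Examining sorted cells gives D and G but never T. A gate can therefore look clean while omitting part of the lineage. This matters in collagenase-digested term decidua, where some Tregs express CD127 and the blood gate, CD25-high CD127-low, rejects any that exceed its limit.

Why would they express it? One possibility is that they take on a tissue-resident state, though digestion may affect staining and some apparent Tregs may be activated conventional cells. Choosing a gate does not require settling this, because the choice rests on the two measured ratios.

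To avoid selecting on CD127, we need another discriminator. CD26 is expressed on conventional decidual CD4+ cells and is low on Tregs, which leads to this procedure.

1. Within live CD4+ T cells, plot CD25 against CD26.
2. Provisionally define Tregs as CD25-high CD26-low, whatever their CD127. Expect an enrichment in which about four-fifths are double-positive.
3. Define conventional cells as CD25-low/intermediate. Exclude nothing on CD127 or on PD-1, which is higher on both lineages than in maternal blood.
4. Because laboratories report different results, test your own tissue. Label one digested aliquot for CD4, CD25, CD26 and CD127, fix it, and label FOXP3 and Helios.
5. Count T across all CD4+ cells. At a shared CD25-high threshold, obtain G and D for the CD26-low gate and for the CD127-low gate.

Calculate both ratios for each, and commit the sequencing samples to the gate that best combines a clean fraction with a complete one.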